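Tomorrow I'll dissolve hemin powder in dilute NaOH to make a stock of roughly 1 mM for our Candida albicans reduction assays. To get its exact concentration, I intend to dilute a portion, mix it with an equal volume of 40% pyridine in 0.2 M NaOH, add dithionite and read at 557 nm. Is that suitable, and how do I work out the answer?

Yes, go ahead as planned. The 40% reagent causes trouble when it is used to extract hemin-treated C. albicans pellets to learn how much heme is already ferrous, because the reading taken before dithionite then rises with time. Your sample is hemin alone, and you are deliberately reducing all of it to measure the total.

Dilute the stock 50-fold, and mix 500 µL of that dilution with 500 µL of your reagent. This gives 20% pyridine and about 10 µM heme. Add 10 µL of fresh 0.5 M dithionite in 0.5 M NaOH, mix, and scan from 500 to 600 nm against a reagent blank. Take A557 once the peak is fully developed.

In a 1 cm cuvette, dividing the corrected absorbance by 34.7 mM⁻¹ cm⁻¹ gives the heme concentration in mM. Multiply by 101, which covers the 50-fold dilution, the reagent and the dithionite, and write that concentration on the stock tube.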